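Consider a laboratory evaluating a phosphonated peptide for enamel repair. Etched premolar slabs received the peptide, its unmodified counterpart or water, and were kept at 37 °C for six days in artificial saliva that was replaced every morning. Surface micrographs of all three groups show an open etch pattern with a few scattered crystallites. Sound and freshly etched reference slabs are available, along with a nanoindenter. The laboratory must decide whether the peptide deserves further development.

The slabs spent six days in artificial saliva, and that determines how their similarity should be read. A capable coating can appear useless in strongly supersaturated buffer, probably because spontaneous precipitate covers treated and untreated surfaces alike. Such a result calls for a retest in a slower medium. These slabs have already had a slower medium and a reasonable growth period, and their etch pattern lies unburied. The ordinary comparison with controls therefore applies.

1. Rinse all slabs in the same way, and code them so that the operator does not know the treatments.

2. Fracture or section several from each group. Look for a new layer of aligned crystals running continuously out of the enamel, and record its thickness. Hydroxyapatite diffraction peaks cannot replace this inspection, since the substrate and disordered mineral also give them.

3. Indent the remaining slabs and both sets of references, using the same load and hydration state. Make several well-spaced indents on each slab and average them, treating the slab as the replicate.

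4. Calculate each group's hardness recovery as (treated − etched)/(sound − etched). Zero means no repair, and one means a return to sound hardness.

5. Estimate the difference in recovery between the phosphonated peptide and each control, with confidence intervals. Account for any slabs cut from the same tooth.

6. Make the decision. An effective coating should restore most of the lost hardness while the controls remain soft. If only the candidate shows a thin ordered layer, allow more growth time. If it shows no such layer and the intervals exclude a useful hardness gain, set it aside.

Report the saliva's composition and the incubation time with the verdict, since it applies to those laboratory conditions. Nothing here calls for repeating the work in another medium.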